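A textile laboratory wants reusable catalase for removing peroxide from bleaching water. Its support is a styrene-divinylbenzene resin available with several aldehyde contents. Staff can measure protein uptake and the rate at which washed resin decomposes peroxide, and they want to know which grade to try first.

Hydrophobic supports bind protein even without reactive groups. Uptake therefore stays high as aldehydes are removed, while more enzyme probably touches bare backbone. If a fraction f does so and retains relative activity b, and the rest retains a, recovery is a − f(a − b). Whenever backbone contact is the greater harm, b is below a, so f should be minimized. Begin near 1.5 mmol/g or apply a hydrophilic coating, and test adsorption on borohydride-quenched resin. This reasoning is extrapolated from lignin, so compare grades by activity per gram at equal loading.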